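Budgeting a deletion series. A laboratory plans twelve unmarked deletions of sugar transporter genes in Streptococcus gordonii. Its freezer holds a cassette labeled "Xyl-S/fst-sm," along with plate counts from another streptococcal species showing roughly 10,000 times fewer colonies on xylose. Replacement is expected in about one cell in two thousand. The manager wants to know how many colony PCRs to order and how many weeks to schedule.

Most people would put the existing counts into the budget and allow a few PCRs per gene. However, those counts describe one allele in another host. In S. gordonii, the cassette reduces colony counts roughly a thousandfold with XylR(A7T), but essentially not at all with XylR(A7S), although the two can look identical elsewhere. Strain coverage is thin, so measure before ordering.

Sequence the repressor, promoter, ribosome binding site, and toxin gene. Start with A7T, and compare it with any other variant on hand in the working strain. At each intended locus, plate several insertion clones with and without 1% xylose. Calculate R as uninduced CFU/mL divided by induced CFU/mL, aiming for at least 1,000 with normal uninduced growth.

For replacement frequency f, the correct fraction is about p = f/(f + 1/R). A 95% chance of a hit takes ln(0.05)/ln(1 − p) colonies. Here, that is eight PCRs per gene if R is 1,000, but about 6,000 if R is one. Schedule time to change variants, since extra screening cannot practically rescue failed selection.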